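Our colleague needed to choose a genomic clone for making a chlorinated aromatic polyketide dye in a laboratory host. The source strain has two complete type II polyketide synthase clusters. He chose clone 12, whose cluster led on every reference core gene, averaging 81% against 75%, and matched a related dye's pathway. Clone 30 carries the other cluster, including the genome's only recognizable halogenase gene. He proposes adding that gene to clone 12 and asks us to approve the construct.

Taking the backbone from the best match treats ancestry as evidence of product. At these identities, the real producer can trail on every core gene and miss the related dye's database entry. Clone 30 has both a complete minimal synthase and the likely chlorinating enzyme, so provisionally credit it with the whole dye. Express that cluster intact, with and without a pathway activator, before building any hybrid. Support for this rule is narrow and labs' results vary, so verify the choice by ketosynthase knockout and complementation in the source strain.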